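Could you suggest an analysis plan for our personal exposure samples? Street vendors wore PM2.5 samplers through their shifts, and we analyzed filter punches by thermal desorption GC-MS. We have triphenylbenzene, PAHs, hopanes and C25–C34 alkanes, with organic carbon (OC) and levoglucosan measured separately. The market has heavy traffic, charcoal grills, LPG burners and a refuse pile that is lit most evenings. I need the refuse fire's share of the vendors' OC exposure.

Use chemical mass balance, and give the LPG burners a profile from the start. Natural gas will serve as a stand-in.

Traffic, charcoal and refuse might seem sufficient, since LPG emits little OC and triphenylbenzene points to burning plastic. But the solver must also explain the burners' PAHs. Assigning them to refuse smoke, which carries much more OC per unit of PAH, can inflate that source by around half, even when gas is just a percent or two of OC.

1. Fit triphenylbenzene alongside the other markers, including odd and even alkanes.
2. Calculate each source's share of each marker as its marker-to-OC ratio times its fitted OC, divided by the measured concentration. Drop LPG only if all its shares are small.
3. Repeat the fit with only LPG removed, and compare every contribution. Overpredicted triphenylbenzene suggests refuse is covering for another source.
4. Report the run containing LPG, with the sensitivity range. Similar R² and χ², or less unexplained carbon, do not justify the shorter model.

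The effect's size is poorly established, so rely on your own paired runs.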